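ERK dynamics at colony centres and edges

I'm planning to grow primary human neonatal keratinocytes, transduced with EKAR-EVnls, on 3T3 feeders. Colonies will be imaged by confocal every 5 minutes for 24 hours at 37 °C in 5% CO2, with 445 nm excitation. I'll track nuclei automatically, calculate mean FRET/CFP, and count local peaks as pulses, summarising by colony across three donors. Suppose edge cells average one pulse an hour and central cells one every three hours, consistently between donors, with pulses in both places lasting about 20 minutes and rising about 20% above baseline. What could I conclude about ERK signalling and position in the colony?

The FRET/CFP ratio reports sensor phosphorylation, which reflects the balance of kinase and phosphatase activity. EKAR-EV also responds to CDK1, so more frequent division at the edge could add signal without ERK. However, that produces a rise around late G2 and mitosis once per cycle. The observed difference is about 16 pulses per cell per day, far more than division could supply.

Crowded, stratifying centres could also hide pulses through overlapping nuclei, while movement at edges could create false peaks. Losing two thirds of central pulses through mixing should leave the remainder noticeably blunted, yet amplitudes and durations match. Ratioing cancels much of the movement effect, and noise alone would mainly give single-frame spikes, whereas these 20% rises span about four frames. Untransduced feeders contribute no sensor signal.

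The supported conclusion is that nuclear ERK activity pulses about three times as often at colony edges as at centres, with similar pulse size and duration, across these donors. Position is therefore associated with pulse frequency. The experiment does not identify the cause, since differentiation, crowding and feeder contact all vary with position. Loss of pulses after MEK inhibition would be a straightforward confirmation of their ERK dependence.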